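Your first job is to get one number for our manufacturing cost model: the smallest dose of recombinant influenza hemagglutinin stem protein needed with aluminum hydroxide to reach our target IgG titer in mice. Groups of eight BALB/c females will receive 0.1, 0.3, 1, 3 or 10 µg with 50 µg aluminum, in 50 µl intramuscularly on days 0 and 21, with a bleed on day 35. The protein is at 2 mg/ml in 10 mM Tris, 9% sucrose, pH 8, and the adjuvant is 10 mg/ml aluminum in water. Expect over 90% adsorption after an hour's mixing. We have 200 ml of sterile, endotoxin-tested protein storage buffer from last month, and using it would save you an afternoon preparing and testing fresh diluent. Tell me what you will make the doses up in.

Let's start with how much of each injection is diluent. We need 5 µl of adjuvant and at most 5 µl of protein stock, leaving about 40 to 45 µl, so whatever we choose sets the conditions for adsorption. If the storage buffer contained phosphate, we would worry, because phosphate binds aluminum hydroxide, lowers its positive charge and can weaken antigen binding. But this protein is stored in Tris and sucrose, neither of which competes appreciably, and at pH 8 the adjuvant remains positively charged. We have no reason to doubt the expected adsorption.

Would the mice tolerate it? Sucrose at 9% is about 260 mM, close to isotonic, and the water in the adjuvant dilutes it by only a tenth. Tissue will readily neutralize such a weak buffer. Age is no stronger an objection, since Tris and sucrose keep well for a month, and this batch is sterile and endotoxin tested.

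So far we have argued that the protein will bind and the mice will tolerate it, but our number depends on antibody titer. Could two suspensions bind equally well and immunize differently? The adsorbed fraction says nothing about the state of the particles, and ours would sit in almost no salt, whereas aluminum vaccines are commonly made in saline.

That gives us a difference to wonder about, with no direction or size. The rest was observed experimentally and could not be worked out here. Stem protein on aluminum hydroxide in plain Tris and sucrose can be over 90% bound yet immunize poorly, while about 140 mM NaCl gives a much better response with similar binding. Particle aggregation is only a suspected cause, and the evidence is narrow, but it concerns our kind of antigen. Saving an afternoon could greatly inflate the dose in the cost model.

We will prepare and test fresh 5 mM Tris, 1.4% sucrose, 175 mM NaCl at pH 8. Each dose gets 40 µl of this, 5 µl of adjuvant and 5 µl of protein, prediluted as needed in storage buffer, giving 140 mM NaCl and about 2% sucrose throughout. We will assay the supernatant of a trial mixture to confirm that adsorption holds.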